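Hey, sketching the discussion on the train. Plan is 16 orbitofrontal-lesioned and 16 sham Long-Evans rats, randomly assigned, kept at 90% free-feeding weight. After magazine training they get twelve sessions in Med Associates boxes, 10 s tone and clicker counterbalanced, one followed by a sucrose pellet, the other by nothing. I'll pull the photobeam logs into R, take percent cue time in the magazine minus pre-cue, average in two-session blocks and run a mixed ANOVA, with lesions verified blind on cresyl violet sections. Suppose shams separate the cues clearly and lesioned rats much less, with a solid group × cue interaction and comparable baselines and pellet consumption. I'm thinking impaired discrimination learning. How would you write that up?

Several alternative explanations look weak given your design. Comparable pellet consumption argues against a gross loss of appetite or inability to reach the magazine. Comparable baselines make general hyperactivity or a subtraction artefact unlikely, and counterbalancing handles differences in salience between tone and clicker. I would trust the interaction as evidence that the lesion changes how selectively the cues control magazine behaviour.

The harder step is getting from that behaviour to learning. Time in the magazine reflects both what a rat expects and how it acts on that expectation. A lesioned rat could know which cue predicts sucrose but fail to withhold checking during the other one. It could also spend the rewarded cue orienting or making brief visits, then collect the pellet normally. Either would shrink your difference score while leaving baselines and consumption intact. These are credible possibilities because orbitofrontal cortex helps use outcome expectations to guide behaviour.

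Which of them can your data test? Extra checking during the unrewarded cue should show in the separate cue curves, while orienting away from the magazine is invisible to the beam and remains a limitation. Brief visits, however, are recorded and then obscured when you reduce the log to percent time. A lesioned rat that arrives quickly and pokes repeatedly during only the rewarded cue clearly tells the sounds apart, yet may spend little longer inside. If that style is commoner after the lesion, it could produce the whole interaction. Turning time into a ratio would not recover the information, because it lies in how often and how soon the rat enters.

I would therefore leave "impaired discrimination learning" out until you have scored entries and first-entry latency alongside time. Since rats within a group may favour different measures, also combine them within each animal. Reverse latency by subtracting it from 10 s, with zero for no visit, standardize each measure across all of that rat's trials with both cues pooled, and take its first principal component, oriented toward stronger approach.

Run your ANOVA on that score and report the three raw measures beside it. A group × cue interaction that persists in the combined score supports writing up a discrimination deficit. If it disappears, and lesioned rats separate the cues by entries or latency, write it up as a likely change in response style.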